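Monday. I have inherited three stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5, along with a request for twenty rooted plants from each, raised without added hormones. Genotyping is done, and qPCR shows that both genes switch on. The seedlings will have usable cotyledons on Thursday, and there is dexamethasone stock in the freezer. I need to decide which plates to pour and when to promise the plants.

Since I owe rooted plants, delivery of the inducer matters most. Plates containing 10 µM dexamethasone would carpet the cotyledons with structures that arrest at the globular stage. I'll induce one small patch with an alginate bead, accepting fewer embryos because those can mature.

I'll drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. The beads need over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, then another soak in that medium plus 10 µM dexamethasone. My plates will contain neither hormones nor inducer, and each bead goes on a cotyledon's upper face.

Two hours of loading and one bead per explant, left until embryos appear, are only starting guesses. I'll look at four weeks, move embryos to inducer-free medium once cotyledonary, and allow roughly eleven weeks from induction to shoots.

I can't promise twenty yet, because conversion rates are unmeasured. I'll count cotyledonary embryos and rooted plants per explant, alongside solvent-only beads and a few explants on dexamethasone medium.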